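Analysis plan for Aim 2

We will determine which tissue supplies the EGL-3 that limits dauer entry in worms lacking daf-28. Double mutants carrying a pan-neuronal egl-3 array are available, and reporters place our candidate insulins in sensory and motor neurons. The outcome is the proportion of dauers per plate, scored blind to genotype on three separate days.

Conventionally, the rescuing tissue is declared the site of action, but convertases can sometimes rescue remotely, perhaps through secretion. We will therefore score neuronal, intestinal and muscle lines against non-transgenic siblings, comparing expression before ranking them. Only tissue-specific deletion of endogenous egl-3 will support a claim of normal requirement.

Intestinal rescue may equal or surpass neuronal rescue, although the dauer evidence is sparse. Reports vary between laboratories without explanation, and other phenotypes rescue solely from particular neurons. We will treat both outcomes as plausible and check which holds in our strains.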